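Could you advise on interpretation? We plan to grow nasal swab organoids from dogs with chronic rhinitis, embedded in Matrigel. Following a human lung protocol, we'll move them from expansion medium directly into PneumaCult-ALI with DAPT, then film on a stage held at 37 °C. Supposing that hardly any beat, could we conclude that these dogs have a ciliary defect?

Chilling would be the usual suspect, but your heated stage covers that.

I'm more concerned that you would be reading absence of function from a method built for differently sourced tissue. If that method relies on a ready-made internal space, material lacking one can look defective while being perfectly capable.

Human nasal organoids illustrate this. They often stay solid where lung organoids are hollow, and then show few motile cilia, probably because the inward-facing surface has no room. Findings vary among labs, and for dogs it is only a suspicion, but you could misdiagnose normal animals.

Include healthy dogs, and inspect for lumens after expansion. If most spheres are solid, compare your direct switch with the human nasal remedy: four days in Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin and no growth factors, refreshed halfway. Check for lumen enlargement, then give complete PneumaCult-ALI plus 10 µM DAPT for 6–10 days. Interpret stillness only if the organoids are hollow and the healthy controls beat.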